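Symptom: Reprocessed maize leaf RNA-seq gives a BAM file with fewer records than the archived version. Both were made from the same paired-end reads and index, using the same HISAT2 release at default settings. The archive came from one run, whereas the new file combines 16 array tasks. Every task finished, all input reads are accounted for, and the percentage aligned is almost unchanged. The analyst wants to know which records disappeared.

Likely cause: The missing records are secondary alignments. Each task discovers only some splice junctions, which probably hides alternative placements and leaves some multimapped reads labelled unique.

Check: Count secondary records with `samtools view -c -f 256` and unique reads by their `NH:i:1` tag. Express each change as 100 × (new − archived) / archived. Look for secondaries down roughly a tenth and unique reads up a percent or two. Maize may differ, since this guidance comes from sparse human data.

Action: Use fewer, multithreaded tasks, split all samples alike, and do not report the extra uniqueness as better mapping.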